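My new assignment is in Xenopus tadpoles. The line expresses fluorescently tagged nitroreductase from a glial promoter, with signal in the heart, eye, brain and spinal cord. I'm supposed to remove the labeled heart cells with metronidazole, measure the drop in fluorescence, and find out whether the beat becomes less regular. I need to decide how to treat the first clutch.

Ordinarily I'd add the drug to the water, but that exposes the expressing neural cells too, and losing them could itself alter rhythm. In gfap-nitroreductase zebrafish larvae, caudal vein injection removes the heart cells while retinal signal holds, though the retinal evidence is just limited fluorescence imaging of possibly preselected animals. For tadpoles, I'll assume that either route reaches the nervous system.

That makes a route comparison my first job. I'll split siblings among venous metronidazole injection, vehicle injection and a few bath doses, trying light-protected 10 mM for the injection. I'll score heart, retina, brain and spinal cord blind, with no exclusions, since discarding damaged animals would make any route look selective.

I expect stronger baths to cost neural signal. I'll take the simplest route that preserves it at equal cardiac loss, screen individuals if sparing varies, and confirm the rhythm result by laser ablation. The laser also becomes my main method should neither route spare the nervous system. The first clutch goes to that comparison.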